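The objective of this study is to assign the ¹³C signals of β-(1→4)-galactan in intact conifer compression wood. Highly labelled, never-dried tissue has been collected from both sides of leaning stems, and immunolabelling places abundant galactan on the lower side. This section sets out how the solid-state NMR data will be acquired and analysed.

Assignment will rest on cross-polarisation proton-driven spin diffusion (CP-PDSD) with 30 ms mixing, recorded identically for compression wood and galactan-poor opposite wood. Mobility selection and INADEQUATE would give only fragments, since this galactan is fairly rigid and disordered even in fresh tissue.

Slices will be taken through galactose C4 at 78.5 ppm (4-linked) and 69.5 ppm (terminal). Each opposite-wood slice will be scaled, initially by the factor matching cellulose at 89 ppm, and subtracted from its compression-wood counterpart. We will report shifts that withstand changes in scaling, without treating intensities as amounts.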